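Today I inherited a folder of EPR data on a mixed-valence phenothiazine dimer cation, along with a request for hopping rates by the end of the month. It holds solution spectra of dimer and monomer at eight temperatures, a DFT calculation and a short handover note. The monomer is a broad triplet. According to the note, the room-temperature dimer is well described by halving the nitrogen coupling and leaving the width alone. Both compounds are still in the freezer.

I need to know what that width is made of. Phenothiazine has ring protons, and I see no splittings from them, so they must be buried in the triplet. They will be averaged by hopping just as nitrogen is, shrinking their contribution by as much as 30%. Meanwhile, a finite rate broadens the lines. The handover fit could be those two effects cancelling, so I can conclude neither that protons are unimportant nor that exchange is fast. With nitrogen alone, I would expect poor fits or rates that are too high.

First I will confirm that our monomer carries the linker and redo its nitrogen fit. Then I will book Q-band Mims ¹H ENDOR at 80 K for both frozen radicals. I want to see them match before I borrow couplings from one for the other.

Can I use the DFT numbers? Only if they reproduce the ENDOR, since they may place excess spin on the linker. Otherwise I will fit the core spin fraction, retain the calculated pattern inside each fragment, and regenerate tensors from distributed point dipoles. That gives no isotropic part, so I will add rescaled DFT contact terms.

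The biggest isotropic proton couplings then join nitrogen in the exchange model, each switched on only while its half is occupied. I must not carry over the old width, or the protons enter twice. I will refit the monomer's remaining width at all eight temperatures using the enlarged model with negligible exchange. After that, k is the dimer's only free parameter, bracketed by a 5% rise in root-mean-square deviation.

I also need near-infrared spectra of both, since coherent delocalization would rule this model out. A fully delocalized dimer of about the same size will show which cold points suffer from tumbling and must stay off the Eyring plot.

Only one dimer backs this approach, and the expected bias is theoretical, so I will run proton-free fits alongside.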